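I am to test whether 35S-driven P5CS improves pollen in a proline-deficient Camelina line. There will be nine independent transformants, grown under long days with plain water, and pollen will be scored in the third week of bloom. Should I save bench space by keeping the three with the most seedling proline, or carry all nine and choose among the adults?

Choosing early means certifying a supply at one age and relying on it at another. If it lapses in between, treated and untreated plants become alike, and an intervention that was never delivered looks ineffective.

My certificate would be seedling proline, but the question concerns flowers. In Arabidopsis, this kind of transgene can work well before flowering and then fade, apparently through silencing, until proline is back at the mutant level. For Camelina that is only a suspicion, but it could hand me a false "no rescue". Simply discarding faded adults might leave me nothing.

So I'll carry all nine and measure transcript and proline in their inflorescences. If both fall, I'll keep the lines and pilot what can restore floral proline in Arabidopsis without evidently worsening the pollen defects: 100 mM NaCl twice weekly from the onset of flowering. Nobody knows why it works, so it may not transfer. I'll grow wild type, mutant and transgenics with and without salt, lowering the dose if wild-type pollen suffers. Before I trust any pollen score, salted transgenic flowers must clearly exceed salted mutant flowers in proline and approach unstressed wild type.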